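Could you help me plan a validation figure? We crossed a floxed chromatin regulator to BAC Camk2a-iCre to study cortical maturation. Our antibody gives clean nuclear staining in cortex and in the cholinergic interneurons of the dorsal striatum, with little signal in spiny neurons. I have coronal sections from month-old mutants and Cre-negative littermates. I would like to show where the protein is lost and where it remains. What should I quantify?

Plan for a large striatal loss alongside the cortical one. Your driver recombines in about four of every five striatal cholinergic interneurons, despite its reputation as a projection neuron line. Because those cells supply most of your striatal signal, efficient deletion should remove around 80–90% of positive nuclei, even if every interneuron lives. Checking CaMKIIα staining would not settle this, since brief or ectopic Cre expression is enough to delete a gene for good.

1. Verify the stock you bred from. These expectations apply to the BAC iCre line, and other Camk2a drivers need separate testing.
2. Label control sections for your regulator and choline acetyltransferase (ChAT). Record f, the share of regulator-positive cells that are cholinergic, as well as the share of cholinergic cells expressing the regulator.
3. Breed the driver to a Cre reporter, stain for ChAT, and record r, the share of ChAT cells carrying the reporter. This is the key measurement. Score cells individually, because labeled spiny neurons swamp them in an overview image.
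4. Calculate the expected fraction remaining as 1 − f × r. For example, f = 0.95 and r = 0.8 would give 0.24. This assumes that existing protein has turned over and other expressing cells escape deletion.
5. Compare positive nuclei per square millimeter at matched striatal levels, averaging within each mouse. Loci differ in efficiency, so the result may fall on either side of your estimate.
6. Give ChAT cell density its own panel. If it holds steady, the neurons survived deletion. If it drops, consider death or reduced ChAT expression.

Evidence for these percentages is limited and covers only the young rostral dorsal striatum, so report your own values. If they confirm the loss, describe the mutant as affecting both cortex and cholinergic interneurons, and use cortical viral Cre to test specifically cortical claims.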